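When does a supporting ingredient start running the experiment? Enzymologists meet the problem with KPC-2, an enzyme that destroys antibiotics. Ordinary phosphate buffer competes with its substrate, probably for the same pocket, so the enzyme seems inefficient even though the curves fit beautifully.

Microbiologists meet it when growing bacteria with organic acids. In mildly acidic broth, strong phosphate that is harmless alone can make an acid far more inhibitory, possibly through the added ionic strength. In both cases, something too abundant to be inert is treated as scenery.

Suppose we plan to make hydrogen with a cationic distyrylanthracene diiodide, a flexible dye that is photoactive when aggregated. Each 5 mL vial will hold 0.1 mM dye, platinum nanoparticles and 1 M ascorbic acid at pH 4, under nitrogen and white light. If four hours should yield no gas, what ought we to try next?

Here the abundant helper is the electron donor, which outnumbers the dye ten thousand to one. Like phosphate crowding out substrate, ascorbate probably displaces the dye's own iodide. The dye dissolves and loses its activity, so a good photocatalyst looks useless. Weakening the buffer helps the biologists, but this donor is also fuel, and the established remedy leaves it in place.

The identity of the anion matters more than total salt. Chloride does little, whereas charge-diffuse iodide joins the headgroups in an aggregate and still lets platinum make hydrogen. Include 125 µL of 1 M sodium iodide in each 5 mL, giving 25 mM, and look for brighter fluorescence and particles under the microscope. Use the suspension as it forms, since heating and slow cooling can cut output roughly tenfold.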